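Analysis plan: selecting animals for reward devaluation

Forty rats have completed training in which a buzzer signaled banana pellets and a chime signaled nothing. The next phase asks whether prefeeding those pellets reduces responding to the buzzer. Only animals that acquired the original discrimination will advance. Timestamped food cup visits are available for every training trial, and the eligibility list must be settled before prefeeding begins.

A quick cutoff on cup time would discard learners that visit often or arrive early, restricting our devaluation conclusions to rats that wait.

We will therefore score entries, percent time and cue duration minus entry latency per trial, assigning zeros without activity. Each rat's measures will be z-scored across its pooled cues and sessions, then entered into its own principal component analysis. First component scores, oriented toward approach, will be reported by cue with all three measures. Exclusion requires that none shows discrimination. Because styles can shift, devaluation testing will retain every measure.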